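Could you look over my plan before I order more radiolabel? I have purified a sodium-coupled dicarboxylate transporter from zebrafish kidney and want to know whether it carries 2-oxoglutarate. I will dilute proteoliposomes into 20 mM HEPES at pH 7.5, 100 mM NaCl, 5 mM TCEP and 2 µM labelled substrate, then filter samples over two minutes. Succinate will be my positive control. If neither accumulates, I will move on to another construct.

Counts build up on your filters when substrate occupies the transporter's binding site and is carried inside. That site appears to recognise two suitably spaced carboxylates. TCEP has three on flexible arms, and its extra bulk may simply point into solvent. At your 2,500-fold excess, both substrates could read near background, and you would discard a working construct.

Change the reductant first. Leave it out if the protein allows, or use 5 mM β-mercaptoethanol or at most 0.5 mM TCEP. Then proceed as follows.

1. List every ingredient with two or more acidic groups, including purification carryover. Treat those at millimolar levels as inhibitors until tested.
2. Titrate each against additive-free and protein-free controls at matched sodium, potassium and final pH, since TCEP hydrochloride acidifies buffers. Keep a concentration that leaves the initial rate unchanged.
3. If TCEP inhibits, try equimolar β-mercaptoethanol and, if available, an active cysteine-free variant. Inhibition that is specific to TCEP and persists without cysteines argues against redox effects.
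4. See whether extra substrate restores uptake before calling it competition.
5. Look for binding by thermal shift with 10 mM neutralised TCEP, using succinate as the positive control. Include about 50 mM sodium, because very low sodium or high salt can hide shifts. A shift does not measure affinity.
6. Include protein-free blanks, because TCEP raises the background of CPM dye. Try 8 µg protein per 50 µl if the melt is obscured.
7. Repeat with a folded binding-site mutant. A much smaller shift points to the substrate site.

This warning rests on one bacterial transporter, and TCEP's binding mode is unknown, so let your own titration set the limit for the fish protein.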